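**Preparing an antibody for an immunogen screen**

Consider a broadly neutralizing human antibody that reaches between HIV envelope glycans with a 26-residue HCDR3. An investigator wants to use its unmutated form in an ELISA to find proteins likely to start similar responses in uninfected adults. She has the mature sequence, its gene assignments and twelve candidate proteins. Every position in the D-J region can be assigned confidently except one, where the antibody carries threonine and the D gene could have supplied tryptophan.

A screening antibody should represent precursors common across people. Alignment recovers only one donor's history, and keeping threonine may flatter weak candidates.

Instead, search deep repertoires from several unexposed donors for long HCDR3s sharing the reverted D-J region and its spacing, allowing any residue at the unresolved position. Count each clonotype once per donor and select the commonest residue, whatever its effect on binding. Trimming and nucleotide addition can make a third amino acid the winner. Improved human priming remains unproven, so check the resulting hits against diverse natural junctions.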